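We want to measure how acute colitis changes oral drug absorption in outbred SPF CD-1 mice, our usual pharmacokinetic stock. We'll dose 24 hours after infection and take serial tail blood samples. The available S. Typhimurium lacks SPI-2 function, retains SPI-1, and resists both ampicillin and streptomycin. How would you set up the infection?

You need disease at a fixed hour, and you'll get there by disturbing a resident community. Different disturbances can admit an organism equally well while producing very different early responses to it.

In C57BL/6 mice, the conventional streptomycin pretreatment lets SPI-2 mutants colonize but can leave the gut almost uninflamed at one day. Ampicillin gives roughly a hundredfold higher fecal lipocalin-2, for reasons not yet understood. I suspect, without knowing, that CD-1 mice are similar. If so, streptomycin could lead you to report that colitis leaves absorption unchanged when there was little colitis present.

Pilot both drugs, with ampicillin as the leading candidate: 20 mg by gavage, then 5 × 10^7 CFU orally 24 hours later. Adopt it if day-one lipocalin-2 comfortably exceeds 200 ng/g and histology confirms colitis, and give your uninfected controls the same pretreatment.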